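Does a mutation act only where it lies? In the signalling protein GEF-H1, replacing one serine abolishes binding to a partner, as though a contact were gone. Yet the replacement also increases phosphorylation at a distant inhibitory site, and blocking that site restores binding. When functions share a molecule, a change aimed at one can disturb another unnoticed.

**Exercise.**

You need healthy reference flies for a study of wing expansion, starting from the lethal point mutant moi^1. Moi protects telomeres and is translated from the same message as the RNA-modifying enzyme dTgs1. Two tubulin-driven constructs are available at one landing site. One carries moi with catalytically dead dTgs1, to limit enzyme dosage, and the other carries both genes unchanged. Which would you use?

**Solution.** Again two functions depend on one molecule, this time an RNA, so a local change may affect both. The moi^1 lesion corresponds to the replaced serine, and dTgs1 output to the distant switch. If that output falls, dead enzyme cannot replace it, and the reference will understate normal wing expansion. The mechanisms differ, however: there is no known switch to block here, so the missing product must be supplied.

In fact moi^1 roughly halves dTgs1, by a route not established, and the first construct leaves about one adult in six with defective wings. Use the second. Confirm restored dTgs1 on replicated western blots, and score all emerging adults, malformed ones included, against background-matched wild type.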